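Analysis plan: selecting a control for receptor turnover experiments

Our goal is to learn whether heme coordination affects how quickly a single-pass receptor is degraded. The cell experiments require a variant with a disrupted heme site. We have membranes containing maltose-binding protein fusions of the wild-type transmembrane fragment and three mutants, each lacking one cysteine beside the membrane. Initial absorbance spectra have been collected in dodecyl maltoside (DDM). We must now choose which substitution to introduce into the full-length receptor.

We will select the variant only after comparing the wild type in two detergents. Detergent can strip a ligand from heme that remains protein-bound. A true ligand mutant could then appear unchanged, and we would carry the wrong control into cells.

1. We will prepare fresh Triton X-100 and keep it cold and dark, since peroxides distort heme spectra.

2. We will divide one membrane batch in 50 mM Tris, pH 7.4, and 150 mM NaCl. Portions will receive 1% Triton or 2% DDM for one hour at 4°C, followed by centrifugation at 40,000 × g for 30 minutes.

3. Supernatants will go onto amylose columns equilibrated and washed with 0.1% Triton or 0.2% DDM, respectively. We will elute by adding 10 mM maltose. A tag engineered for tighter amylose binding allows capture in DDM.

4. Each spectrum will use its own elution buffer as the blank. Protein will be assayed separately because Triton absorbs at 280 nm.

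5. We will provisionally score peaks near 370 and 450 nm as two thiolates, peaks near 360 and 421 nm as thiolate plus nitrogen, and a lone 370–385 nm peak as one thiolate or free hemin. A 450 nm shoulder will flag possible partial disruption.

6. If the detergents disagree, all four constructs will be purified in parallel in whichever preserves the six-coordinate spectrum. Otherwise, either will serve. Both results will be reported.

7. We will check coelution by gel filtration, test separate aliquots with imidazole for bands near 360 and 421 nm, and confirm thiolates by electron paramagnetic resonance.

8. We will advance a substitution that changes band shape, even if it retains heme, and describe it as altering coordination.

Detergent sensitivity is sparsely documented and may not affect this receptor. Our comparison also varies detergent concentration along with identity. The turnover analysis will acknowledge that these data establish neither native-membrane coordination nor whether the ligands share a subunit.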